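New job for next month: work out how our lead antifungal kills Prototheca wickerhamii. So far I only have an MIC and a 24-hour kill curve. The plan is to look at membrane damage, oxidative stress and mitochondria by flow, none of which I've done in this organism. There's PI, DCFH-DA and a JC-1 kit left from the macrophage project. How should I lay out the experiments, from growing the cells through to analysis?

I'd build this around a time course, because the order of events is your best clue to mechanism and dying cells eventually disturb all three readouts. Spend the first week validating the dyes in Prototheca, whose wall may limit uptake.

Grow cells to mid-log phase in your MIC medium at the same temperature. Treat about a million cells per mL with vehicle and 0.5, 1 and 4 times MIC, checking killing at this higher density. Sample at 0.5, 2, 4, 8 and 24 hours, plating for CFU alongside.

Wash and stain in separate tubes, since the spectra overlap. Start with PI at 2 to 5 µg/mL for 10 minutes, and DCFH-DA at 10 µM or JC-1 at 2 to 5 µM for 30 minutes. Use heat-killed cells, 1 to 10 mM hydrogen peroxide and 50 µM CCCP as the respective controls, plus unstained drug-treated cells. Confirm mitochondrial JC-1 staining by microscopy, and try rhodamine 123 if it fails.

In P. wickerhamii, CCCP can raise the JC-1 red/green ratio, mimicking hyperpolarization. This may depend on strain and protocol, so try several CCCP concentrations. Unless the ratio clearly falls, report drug-induced shifts only as possible mitochondrial perturbation. Don't invert the scale, since the dye may not be tracking potential. Confirm any direction with a second probe that passes its own CCCP control.

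Collect 20,000 events with generous scatter gates, as sporangia and released endospores differ greatly in size. Report percent PI-positive, median DCF and red/green ratio across three independent cultures.

Early PI uptake suggests membrane damage, while earlier confirmed depolarization or oxidation points toward mitochondria or oxidative stress. Follow up with oxygen consumption or antioxidant rescue, and check sterols if the compound resembles an azole or polyene.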